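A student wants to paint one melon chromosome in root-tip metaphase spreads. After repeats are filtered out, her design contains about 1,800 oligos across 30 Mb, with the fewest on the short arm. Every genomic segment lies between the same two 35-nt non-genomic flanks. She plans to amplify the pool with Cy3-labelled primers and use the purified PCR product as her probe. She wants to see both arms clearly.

**1. What should she add, and why?**

At 0.06 oligo/kb, primer dyes alone will probably be too faint. She should add four secondary oligos, each labelled at both ends: the two flank sequences and their two reverse complements. One secondary per flank seems sufficient, but a PCR product has two strands. Both bind the chromosome, exposing four different flanks.

The maximum number of dyes per strand is 1 + 2 × (flanks occupied). This averages three with two secondaries and reaches five with four. Complementary secondaries can pair in solution, but when they are denatured with the probe, that pairing does not cancel the gain.

**2. How should she prepare and hybridize the probe?**

She trims from each flank sequence the 2 nt beside the genomic segment, leaving room for the dye. She orders both 33-mers and both reverse complements with Cy3 at each end, then premixes them as a 10 µM working solution.

Next she amplifies the library with labelled 20-nt flank primers and column-purifies it. She can skip exonuclease preparation of single strands, which is unlikely to add brightness.

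She adds about 1 µL each of probe and premix to a standard formamide, SSC and dextran sulfate mix, totalling 18–20 µL. She denatures everything together, applies it to the denatured slide, hybridizes overnight at 37°C and washes as usual. No second hybridization is needed.

**3. How should she judge the result?**

She should image slides with zero, two and four secondaries at identical exposure, expecting brightness to rise in that order. The sparse short arm is the best test of coverage, and she should titrate amounts against background. This check matters because the supporting evidence is narrow and may not transfer to melon. Dye counts are ceilings, and repetitive regions without oligos will stay dark.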